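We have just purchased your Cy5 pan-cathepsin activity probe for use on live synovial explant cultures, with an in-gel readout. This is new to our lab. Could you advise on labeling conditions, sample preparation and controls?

Start with 1 µM probe for two hours at 37 °C in your usual culture medium, keeping DMSO at or below 0.5%. Use fresh explants about 2 mm across, and pool three or more per condition because synovium varies considerably. On the first run, also try 5 µM and four hours, as penetration can be limiting.

- After labeling, wash three times in cold PBS, trim any fat, and snap freeze or process immediately, protected from light.
- Homogenize on ice in about 10 µL per mg of RIPA buffer with protease inhibitors, including 20 µM E-64 to stop further labeling. Clear at 14,000 g for ten minutes.
- Boil in reducing sample buffer and load 30 to 50 µg on a 12 to 15% gel.
- Run off the dye front, which carries free probe, and scan in Cy5 before staining for total protein, since Coomassie interferes. Expect bands around 20 to 35 kDa.

Your essential controls are explants pretreated with 50 µM E-64d for one hour and kept in it during labeling, and explants without probe. Quantify only the bands that E-64d suppresses. If your medium contains serum, a persistent band near 66 kDa is probably albumin, which some Cy5 probes, especially unquenched ones, label independently of their reactive group. RAW 264.7 cells make a good positive control, and immunoprecipitation can identify individual bands.

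If signal is weak, label an inhibitor-free homogenate at pH 5.5 with 5 mM DTT. Strong bands there suggest poor penetration, so cut smaller pieces.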